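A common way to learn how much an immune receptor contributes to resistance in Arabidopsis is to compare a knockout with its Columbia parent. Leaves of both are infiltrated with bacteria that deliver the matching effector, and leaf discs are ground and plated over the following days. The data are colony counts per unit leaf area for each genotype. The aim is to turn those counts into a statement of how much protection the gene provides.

Start from what produces a count. On a log10 scale, the final population is the level that basal defense permits, minus the protection gained by recognizing the effector.

1. Basal defense can differ between genotypes, so infect each with an empty-vector strain too. Then protection is P = mean log10 count with empty vector − mean log10 count with effector. Low empty-vector counts in a mutant indicate raised basal defense.

2. Wild type is protected by the receptor and its backups, and the knockout by the backups alone. The receptor's nonredundant contribution is therefore C = P(wild type) − P(knockout).

3. If the backups suffice, C is near zero however effective the receptor is. This is why a single comparison can mislead.

4. Both terms depend on temperature, and a backup can fail before the receptor does. C is largest between those two failure points. In Col-0 facing AvrRps4, an RPS4 knockout can match wild type at 22°C, partly through the Columbia-specific gene SNC1, yet be fully susceptible at 24°C. By 28°C, wild type loses resistance too and C collapses again.

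5. It follows that you should grow and infect plants near 24°C for RPS4, and pilot both 22°C and 24°C for other receptors. Because two degrees matter, log temperature at leaf height and keep light and humidity fixed.

6. A zero now has two readings. If both P values are substantial, suspect masking and retest slightly warmer before inferring fixed redundancy. If wild-type P is zero, suspect excess heat or a failed assay.

7. Removing a backup should expose what it hides, so test candidates with wild type, both single mutants and the double mutant at both temperatures.

The reasoning does not guarantee that a window exists. The 24°C figure rests on one receptor in one laboratory, and findings elsewhere are mixed. Confirm it in independent experiments, and report C with its temperature and accession.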